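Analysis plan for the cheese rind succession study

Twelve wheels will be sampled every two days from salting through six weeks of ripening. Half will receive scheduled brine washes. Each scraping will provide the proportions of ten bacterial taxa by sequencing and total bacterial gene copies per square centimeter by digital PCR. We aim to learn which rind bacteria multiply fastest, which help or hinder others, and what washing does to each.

**Decision rule.** All totals will be divided by the study-wide mean, and the variance of this scaled load will govern reporting. If it lies well under 1, we will expect log-ratio and absolute Lotka-Volterra fits to be broadly consistent. If it reaches about 1 or more, we will draw no conclusions from log-ratio growth rates.

**Rationale.** Modeling composition alone assumes a fixed population size, which is unlikely on a developing rind. Load scales only the interaction term, so it would be natural to qualify only those estimates. In practice, wide variation can erase agreement on growth while leaving interactions fairly consistent and perturbation effects, here washing, the most consistent.

**Preparation.** Proportions will become (p + ε)/(1 + 10ε), initially with ε = 0.001, because forecasts can be sensitive to lower values. Their products with scaled load will serve as abundances x. The reference D will be the continuously present taxon with the least variable Δlog p/Δt.

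**Estimation.** We will regress Δlog(pᵢ/p_D)/Δt on proportions and washing at the start of each interval, and Δlog xᵢ/Δt on abundances and washing. Both regressions will use ridge, avoiding the mismatched zeros of elastic net. Intercepts, interactions and washing effects will receive separate penalties, tuned by withholding complete wheels.

**Validation.** After subtracting D's parameters from the absolute estimates, we will correlate the two fits for each of the three classes. Forecasts for withheld wheels will be scored against unchanged composition. Forecast accuracy will not override the decision rule, since it can coexist with unreliable growth terms.

**Reporting.** Washing effects will be restated, by subtraction, against the taxon most stable during washes. All relative coefficients will be presented as differences, with no claims about the direction of weak effects or about true colonization or extinction.

**Limitations.** The rule has only modest support, from mouse guts, and none at variances far exceeding 1. Our comparison will test whether it transfers to cheese, but cannot establish that either model is biologically correct.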